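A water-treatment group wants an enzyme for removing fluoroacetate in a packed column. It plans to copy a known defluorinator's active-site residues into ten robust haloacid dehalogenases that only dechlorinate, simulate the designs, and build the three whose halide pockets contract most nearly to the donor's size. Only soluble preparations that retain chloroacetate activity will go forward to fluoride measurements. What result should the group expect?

Mutations often spoil folding, but the requirement for chloroacetate activity excludes dead protein as an explanation here.

The plan assumes twice that a property resides in one small region, first in transplanting that region and then in using its shape as the measure of success. Wherever distant parts contribute to function, a faithful local copy can lack the original's behaviour, and inspecting the copied region won't reveal what was left behind.

Each design keeps the remainder of a nondefluorinating protein. The group should therefore be prepared for three convincing pockets that still only dechlorinate, and it has no good reason to think them better than the seven rejected designs.

In this family, compactness in simulation does not tell defluorinators from nondefluorinators, and the two do not occupy separate clades. Specificity depends partly on the C-terminus. An active-site graft can remain inactive on fluoroacetate until its own C-terminal tail is replaced with the donor's last 41 residues, and even then be weak. That evidence is too narrow to promise the same in other scaffolds.

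The better-supported way to choose is to align complete sequences of assayed positives and negatives, train a 1,000-tree random forest, and validate it on held-out clusters, with mutants kept beside their parents. The group should score natural homologs as well as its designs, and favour diverse sequences above about 0.8 while including a few lower ones. As the classifier is lightly tested, each pick needs an assay on 1 mM fluoroacetate, for 24 hours at 37 °C, before any column is packed.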